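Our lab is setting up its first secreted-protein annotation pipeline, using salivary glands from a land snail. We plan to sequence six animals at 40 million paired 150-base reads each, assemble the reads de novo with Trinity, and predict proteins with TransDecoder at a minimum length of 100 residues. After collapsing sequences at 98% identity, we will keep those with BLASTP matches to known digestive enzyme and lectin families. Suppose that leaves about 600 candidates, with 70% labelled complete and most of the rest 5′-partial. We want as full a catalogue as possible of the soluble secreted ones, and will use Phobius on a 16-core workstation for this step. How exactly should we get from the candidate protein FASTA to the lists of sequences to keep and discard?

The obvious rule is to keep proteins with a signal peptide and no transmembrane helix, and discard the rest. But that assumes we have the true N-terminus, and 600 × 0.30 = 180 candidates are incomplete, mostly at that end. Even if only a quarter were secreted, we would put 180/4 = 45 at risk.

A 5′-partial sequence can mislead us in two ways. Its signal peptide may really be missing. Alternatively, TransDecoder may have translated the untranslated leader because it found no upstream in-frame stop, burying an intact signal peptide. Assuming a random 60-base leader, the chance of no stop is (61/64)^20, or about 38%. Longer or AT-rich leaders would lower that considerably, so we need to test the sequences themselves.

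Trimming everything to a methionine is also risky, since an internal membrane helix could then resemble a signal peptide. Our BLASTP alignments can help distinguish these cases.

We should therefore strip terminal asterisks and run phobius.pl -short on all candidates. Which negatives deserve a second run? “Complete” only means that an ORF has a start and a stop codon. If TransDecoder chose an in-frame ATG in the leader, that protein also carries extra residues, and its displaced signal peptide could be read as a membrane helix. We should therefore choose by the prediction, whatever the label.

We take every protein with no signal peptide but a helix near the N-terminus, ahead of the conserved domain. We trim a copy to the closest methionine upstream of that helix, preserving the hydrophobic core, and rerun Phobius.

We keep first-pass positives and proteins that gain a signal peptide, provided no transmembrane segment remains, recording one decision per original identifier. Only then do we discard those with helices in the mature protein, or with a credible start and no signal peptide. Fragments missing either end, and suspects with no suitable methionine, stay on an unresolved list.

As one precaution, we flag each rescue and check that its homologues begin near the new start, since trimming could disguise a real anchor. We can be fairly confident this loses fewer secreted proteins than a single pass, although we cannot predict how many.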